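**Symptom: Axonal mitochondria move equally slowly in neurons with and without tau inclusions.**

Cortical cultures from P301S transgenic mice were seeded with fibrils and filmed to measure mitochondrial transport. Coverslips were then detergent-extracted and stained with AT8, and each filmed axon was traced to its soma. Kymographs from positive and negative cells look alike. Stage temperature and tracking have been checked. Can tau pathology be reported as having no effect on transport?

**Possible cause:** Both groups may be affected. Extraction can erase widespread, seed-induced AT8 signal from cells lacking inclusions. If half the controls are equally impaired, the measured difference halves.

**Check:** Laboratories report mixed findings, and effects on transport need testing locally. Film seeded and unseeded cultures of both mutant and wild-type neurons. Slower transport in negative neighbours than in unseeded mutant cells suggests missed pathology or network effects. Also fix seeded and unseeded mutant coverslips in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and a neuronal marker.

**If seeding raises AT8:** Stain filmed coverslips this way, reserving extraction for sisters. Start thresholds at the unseeded mutant 95th to 99th percentiles, then vary them. Blind to motility, separate cells with inclusions, cells with only diffuse or punctate early pathology, and cells at baseline. A control must be at baseline in its soma and every traceable process, including the filmed axon. Compare classes within coverslips.

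**If AT8 is high regardless:** Score inclusions blind by MC1, pFTAA or extraction, and omit the early class.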